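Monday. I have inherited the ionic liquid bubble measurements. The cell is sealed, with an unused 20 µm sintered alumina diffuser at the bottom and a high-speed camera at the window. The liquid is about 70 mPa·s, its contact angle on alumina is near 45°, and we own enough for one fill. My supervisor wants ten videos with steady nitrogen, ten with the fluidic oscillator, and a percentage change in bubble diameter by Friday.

My instinct is to shuffle the twenty videos, but that assumes the diffuser forgets each treatment. In a liquid like mine, reverse pulses probably wet and narrow the pores, leaving later steady bubbles something like 25–45% smaller. That may last half an hour or until the alumina is dried. Shuffling would shrink my control and could hide half the real diameter difference. With one fill, I get one chance at the baseline.

So this is my order.

First, I will confirm that the diffuser is clean and dry, then do the focusing, calibration and leak checks on steady nitrogen. The cell stays isolated while I tune the oscillator. Even a quick preview through the diffuser is out.

Second, once size levels off, I will take all ten steady videos. The oscillatory set should need an hour, so I will spread these over an hour too and fit a drift line. I must check that the files are usable before moving on.

Third, I will start oscillation, match the mean flow at the cell outlet, wait for size to level off again and take the other ten.

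Fourth, I will go back to steady gas and film periodically for ninety minutes. Those videos form their own condition, tagged with elapsed time. They belong in neither the baseline nor the drift fit.

With number-mean diameters S before, O during and P after, Friday's answer is 100 × (1 − O/S), provided S − O clearly exceeds the projected drift. Carryover is 1 − P/S. I will overlay the histograms, watching for a final distribution that blends the first two. Recovery requires both mean and distribution to fall within baseline scatter, and a plateau alone proves nothing.

I will report repeated measurements of one run. A true repeat needs draining, cleaning, drying and a recovered baseline. The evidence for this memory is thin, and sealing may amplify it, so I will request more liquid for a steady-only run of equal length.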